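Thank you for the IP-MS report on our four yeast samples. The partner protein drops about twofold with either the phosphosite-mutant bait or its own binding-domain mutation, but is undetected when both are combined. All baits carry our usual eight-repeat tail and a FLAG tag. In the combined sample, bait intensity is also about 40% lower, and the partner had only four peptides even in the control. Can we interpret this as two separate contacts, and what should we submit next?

Not yet. Two twofold drops and 40% less bait predict about 15% of the control signal, which could easily go undetected for a four-peptide protein. The result fits two contacts, but also two mutations that each partly weaken the same one, so treat the missing value as below detection rather than zero.

Next, submit all four strains plus an untagged control, with three or four biological replicates, for targeted PRM on the partner and bait peptides. Scale up the IPs, normalise to bait peptides outside the tail, and include a control dilution series to establish the quantification limit. Blot the inputs first to check both proteins' levels.

Residual binding in the double would let you quantify the combined effect. If it exceeds the prediction and eight repeats is shorter than native, repeat the four strains at native length. Shortening is a third mutation that can exaggerate a double mutant's phenotype, though it may not affect binding. Establishing separate contacts needs binding assays with purified domains and phosphorylated versus unphosphorylated tail peptides.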